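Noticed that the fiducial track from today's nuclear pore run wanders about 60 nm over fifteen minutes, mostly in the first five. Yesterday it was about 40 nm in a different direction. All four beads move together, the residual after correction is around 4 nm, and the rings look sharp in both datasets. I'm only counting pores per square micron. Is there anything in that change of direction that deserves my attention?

No, the change of direction is harmless. Drift depends on how the sample was seated and how temperatures settled that day, and 40 to 60 nm, mostly early on, is ordinary settling.

Four beads moving together indicate that the whole sample moved, which is exactly what fiducial correction handles. The 4 nm residual and sharp rings confirm that it worked, and that error is far too small to affect counts of pores roughly 100 nm across.

Keep both datasets and carry on counting. If you ever want less drift, let the mounted sample sit on the stage for ten minutes before acquiring.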